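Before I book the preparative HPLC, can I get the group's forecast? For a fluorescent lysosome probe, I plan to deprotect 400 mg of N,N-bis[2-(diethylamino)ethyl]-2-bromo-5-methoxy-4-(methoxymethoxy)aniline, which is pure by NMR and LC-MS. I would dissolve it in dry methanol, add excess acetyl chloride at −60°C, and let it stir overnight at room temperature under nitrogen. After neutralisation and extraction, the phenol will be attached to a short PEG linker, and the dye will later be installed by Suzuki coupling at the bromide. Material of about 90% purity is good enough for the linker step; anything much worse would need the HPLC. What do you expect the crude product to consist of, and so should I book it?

The substrate is a MOM ether on an electron-rich bromoarene carrying two basic side chains, and 400 mg is about 0.87 mmol. Acetyl chloride in methanol supplies HCl, so the straightforward expectation is the phenol as its hydrochloride salt. The amines will consume two to three equivalents, which a generous excess covers.

If a properly run reaction gave a bad mixture, my first suspect would be loss of bromine. The carbon bearing it is ortho to nitrogen and para to methoxy, so protonation there could release electrophilic bromine overnight, giving debrominated and rebrominated products. That would also spoil the Suzuki coupling.

However, both diethylamino groups will be protonated immediately. Each positive charge sits only two carbons from the aniline nitrogen, weakening its donation, and the ortho bromine twists that nitrogen out of conjugation. Protonating the ring would mean forming a trication with poor stabilisation. I therefore expect debromination to be slow at room temperature, while cleavage of the more distant acetal should proceed readily.

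The released formaldehyde equivalent could bridge or cyclise onto the ring, but the same deactivation applies, and methanol should trap it as volatile dimethoxymethane. The aryl methyl ether needs much harsher conditions, and the solvent will consume the acetyl chloride before appreciable phenol appears.

The workup is a more realistic weakness. The product is a para-aminophenol that may oxidise in alkaline air, and it will stay in the water if the mixture is merely brought to pH 7. Incomplete extraction would mainly cost yield, though, and brief handling should limit oxidation.

I expect the crude to be predominantly the desired bromophenol, at 90% purity or better, with traces of coloured oxidation products, so I would not book the HPLC. My confidence is about four in five. Extract promptly into dichloromethane at around pH 9 to 10, and check the crude by NMR for purity and two aromatic singlets before attaching the linker.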